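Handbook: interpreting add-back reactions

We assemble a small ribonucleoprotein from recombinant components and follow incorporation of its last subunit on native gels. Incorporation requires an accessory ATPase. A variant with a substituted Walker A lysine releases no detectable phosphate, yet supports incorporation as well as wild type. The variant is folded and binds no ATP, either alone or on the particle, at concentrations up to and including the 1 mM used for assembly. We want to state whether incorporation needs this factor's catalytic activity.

Rescue by a variant that releases no phosphate can arise in two ways. The protein may do its job without chemistry, for instance as a scaffold. Alternatively, it may split one ATP and keep the products, which can be enough for one assembly event while leaving a phosphate assay blank. That second route requires ATP to enter the site. This variant binds none under the reaction conditions, even on the particle, so the usual reading of the rescue holds.

1. Confirm that the variant stock was prepared separately from wild type, on clean resin. A trace of active enzyme that recycles could serve many particles and imitate rescue.

2. Run reactions with no factor, wild type and variant side by side, using one batch of components. The reaction without factor shows how much subunit goes in unaided.

3. Match the concentrations of the two proteins and include a short dilution series. A large excess can conceal a partial defect.

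4. Sample early as well as at the plateau, because a slow reaction and a fast one can reach the same endpoint.

5. For each lane, calculate complete/(complete + incomplete) particle and subtract the value without factor. Taking a ratio within the lane removes differences in loading.

6. Repeat with independent protein preparations and report the difference between variant and wild type with its uncertainty. This tells the reader how large a defect could have gone unnoticed.

7. If the two still agree, write that incorporation under these conditions requires neither ATP binding nor ATP cleavage by this factor. Confine the statement to incorporation, since that is the step the gel measures.

There is no need to add a single-turnover assay or to search for retained ADP. The binding result has already excluded the event those experiments would look for.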